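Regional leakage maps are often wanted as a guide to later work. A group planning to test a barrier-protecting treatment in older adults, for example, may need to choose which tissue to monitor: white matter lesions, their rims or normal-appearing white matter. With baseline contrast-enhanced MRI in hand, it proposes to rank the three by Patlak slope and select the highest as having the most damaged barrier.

The measured signal comes from agent still in plasma and agent that has crossed vessel walls. Patlak analysis assigns the first to an intercept, plasma volume (vp), and the second to a slope. For slow leakage, that slope approximates permeability times vessel surface per tissue volume. The top-ranked tissue therefore need not have the most permeable walls.

In ageing brains, slope and vp often increase together. The ordering of lesions and rims varies from one laboratory to another and should be verified locally.

Before choosing, sample the tissues at similar depth between cortex and ventricles. Estimate their slope differences using a repeated-measures model, once alone and once with regional vp added, and tabulate both results with vp. Materially different contrasts show that the choice is sensitive to adjustment. The adjusted ranking is no ranking of barrier damage either, since vessels of different widths hold different volumes for the same surface.

To target the greatest leakage per tissue volume, select on the unadjusted slope. To target the most permeable walls, obtain a separate surface estimate before selecting.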